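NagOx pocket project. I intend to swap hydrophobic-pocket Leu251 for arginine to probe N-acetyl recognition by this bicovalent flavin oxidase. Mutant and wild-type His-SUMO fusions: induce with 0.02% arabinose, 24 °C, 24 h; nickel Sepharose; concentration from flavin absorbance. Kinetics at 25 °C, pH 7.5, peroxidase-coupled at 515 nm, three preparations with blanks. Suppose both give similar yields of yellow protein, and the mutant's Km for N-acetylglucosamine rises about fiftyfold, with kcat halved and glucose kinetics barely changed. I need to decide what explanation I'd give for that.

Burying an arginine could destabilise the enzyme, so general damage is the first explanation to weigh. It would have to cut kcat/Km for N-acetylglucosamine about a hundredfold while sparing glucose, which is implausible. Similar yields of yellow protein support normal folding and flavin incorporation, and the unchanged glucose kinetics show that the catalytic machinery works. An inactive fraction would lower apparent kcat for both sugars without raising Km fiftyfold.

Your handling is also unlikely to create that selectivity. The SUMO tag, arabinose induction and any nickel or imidazole carryover are common to both proteins. Measuring flavin excludes apoprotein from the concentration, and an altered extinction coefficient would rescale both sugars' kcat values equally. Peroxidase and dye detect the same peroxide from either sugar, while your blanks cover background colour from the higher sugar concentrations the mutant needs.

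I would explain the result as selective loss of N-acetyl recognition. Leu251 probably helps form the pocket that accommodates the acetamido methyl group, and the longer, charged arginine crowds that space or makes it too polar. Glucose has only a hydroxyl at C2 and gains little from the pocket, so it is largely unaffected. The hundredfold efficiency loss corresponds to roughly 11 kJ/mol at 25 °C, which is reasonable for a lost contact plus a clash. With kcat only halved, impaired productive binding is the likeliest cause, although Km is not itself a dissociation constant and this substitution cannot separate the effects of size and charge.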